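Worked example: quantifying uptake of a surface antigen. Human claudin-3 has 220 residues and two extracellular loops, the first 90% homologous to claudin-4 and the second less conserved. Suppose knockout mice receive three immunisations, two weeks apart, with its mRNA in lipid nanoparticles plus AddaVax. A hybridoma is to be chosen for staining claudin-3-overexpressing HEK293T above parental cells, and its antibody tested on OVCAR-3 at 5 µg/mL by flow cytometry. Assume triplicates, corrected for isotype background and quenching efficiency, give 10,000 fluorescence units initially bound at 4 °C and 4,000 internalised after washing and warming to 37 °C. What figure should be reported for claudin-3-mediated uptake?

The cytometer responds to labelled antibody, whichever protein carries it. With background and quenching accounted for, 4,000 of the initial 10,000 units have become inaccessible from outside the cell, giving 40%. The isotype correction removes general stickiness, but it cannot remove binding to a related antigen through the antibody's own binding site.

The obvious candidate is claudin-4, which OVCAR-3 expresses abundantly and whose first loop is nearly the same. An antibody recognising both would pass the HEK293T screen, since the parental cells have little claudin-4. If claudin-3 were absent from OVCAR-3, such an antibody would still bind and enter, whereas a specific one would fall to background.

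The immunisation, however, weighs against that outcome. Taking the mice to be claudin-3 knockouts, they lack tolerance to claudin-3 but still make their own claudin-4 and other relatives, whose loops closely resemble the human ones. B cells recognising shared surfaces should therefore tend to be deleted or silenced, favouring features distinctive to claudin-3, such as the second loop. Cross-reactivity remains possible, but it is less likely than the 90% homology alone suggests.

The ratio is also fairly insensitive to modest cross-binding. As a rough illustration, if a fifth of the initial signal came from claudin-4 and between 20% and 60% of that were internalised, the claudin-3 figure would still lie between 35% and 45%. A materially different answer requires both substantial cross-binding and quite different trafficking by two closely related junctional proteins.

The figure to report is therefore 40% of initially bound antibody internalised over the stated warming period, most likely through claudin-3. It describes uptake of antibody-bound antigen rather than turnover of the entire claudin-3 pool. Staining claudin-3-knockout OVCAR-3 would confirm the attribution before the new clone is described as strictly specific.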